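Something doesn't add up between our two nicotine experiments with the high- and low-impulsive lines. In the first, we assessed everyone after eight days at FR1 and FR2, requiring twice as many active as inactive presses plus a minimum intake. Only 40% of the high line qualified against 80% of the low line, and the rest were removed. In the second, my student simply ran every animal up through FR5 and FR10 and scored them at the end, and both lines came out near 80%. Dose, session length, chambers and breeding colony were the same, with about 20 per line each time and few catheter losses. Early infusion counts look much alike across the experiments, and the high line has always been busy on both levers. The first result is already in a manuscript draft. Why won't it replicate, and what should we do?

The two experiments probably agree, and the difference comes from when you applied the criterion. At FR1 and FR2, few active presses are needed, so a line that is busy on both levers fails a 2:1 ratio despite taking plenty of nicotine. At FR5 and FR10, active pressing rises and the preference can show. Your first experiment removed those rats before that could happen.

1. Rescore the second experiment at day eight using the original rule. If the high line falls to around 40%, and those failures mostly qualify later, you have your explanation.
2. Check why each rat failed in the first experiment. I expect the ratio, with intake adequate. Ideally, judge intake against each line's own saline controls, since busy rats can clear a fixed minimum without drug.
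3. Plot active presses, inactive presses and infusions separately across schedules. Rising active pressing with flat inactive pressing supports reinforcement.

If the early gap doesn't reappear, sampling variation or a cohort effect is next, as 8 of 20 against 16 of 20 is an imprecise estimate.

Hold the manuscript, since it can't currently claim that fewer high-impulsive rats acquire. Report both experiments, with proportions after FR1, FR2 and escalation where available, and, if the rescoring agrees, describe poorer early lever discrimination with no detectable difference in eventual acquisition. The catch-up could reflect extra practice as well as the higher ratios. Any later comparisons in the first experiment also used a selected subset of the high line. From now on, run every patent rat through, judge intake at low ratios against concurrent saline controls, and count rats that fail only the 2:1 rule as late acquirers if they meet it at a prespecified endpoint.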